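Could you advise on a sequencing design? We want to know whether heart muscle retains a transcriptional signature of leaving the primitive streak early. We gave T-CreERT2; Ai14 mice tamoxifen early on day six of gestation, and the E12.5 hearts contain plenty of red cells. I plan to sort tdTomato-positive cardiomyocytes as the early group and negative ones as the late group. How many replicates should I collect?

Redefine the groups before choosing replicates. Cre stays active for at least a day after dosing, and T strengthens as later progenitors leave. That is probably why an early dose labels atria and outflow tract about three times more completely than the earlier ventricular cohort. Your negative fraction will therefore contain most of the early cells.

Dose separate litters progressively later, identify the regions that lose label first, and dissect those as your early group. Alternatively, sort labelled ventricular cells using Foxa2-CreERT2, which spares atria. Either way, expression differences may reflect chamber identity as well as departure time.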